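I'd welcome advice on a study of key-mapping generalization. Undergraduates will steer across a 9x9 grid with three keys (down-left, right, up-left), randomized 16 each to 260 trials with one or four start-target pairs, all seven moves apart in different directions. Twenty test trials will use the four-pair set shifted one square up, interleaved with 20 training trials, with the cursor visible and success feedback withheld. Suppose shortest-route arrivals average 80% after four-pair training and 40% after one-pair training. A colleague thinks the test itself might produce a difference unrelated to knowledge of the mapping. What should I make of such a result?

The obvious reading is that varied practice taught people what each key does, letting them plan new routes, while single-pair practice taught a fixed sequence. Randomization and identical test trials seem to support that.

However, the test is not equally new to both groups. Moving both start and target up one square leaves the displacement unchanged, so the same key sequence still works, provided it does not run into an edge. The four-pair group has rehearsed a solution to every test problem, and the interleaved training trials keep those solutions fresh. The one-pair group has rehearsed at most one of the four.

Suppose nobody learned the mapping, and everyone simply replayed familiar sequences with 80% success. The four-pair group would score 80%. The one-pair group would score 20% from its familiar route, and would need to solve only about a quarter of the remaining trials, with help from the visible cursor, to reach 40%. Withholding success feedback does nothing to prevent this.

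Your colleague is right: sequence recall could produce the entire difference, so the result would not establish better knowledge of the mapping. Before running the study, choose test pairs whose displacements require key combinations that neither group has practised, matched for length and similarity to training. Also ask participants to predict where single presses will move the cursor. An advantage on those measures would support your interpretation.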